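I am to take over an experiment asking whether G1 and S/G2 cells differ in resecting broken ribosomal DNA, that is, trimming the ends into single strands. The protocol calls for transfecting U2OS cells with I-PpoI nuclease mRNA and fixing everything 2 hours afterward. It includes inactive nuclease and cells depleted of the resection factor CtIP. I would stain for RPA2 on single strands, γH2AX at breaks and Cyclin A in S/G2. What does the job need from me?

The natural first move is to sort the cells from that one fixation by Cyclin A and compare their RPA foci. I should think about when that misleads. In U2OS and RPE-1 cells transfected with I-PpoI mRNA, resection belongs largely to S/G2 for the first 2 hours, and it starts turning up in G1 by about 4 hours, especially in RPE-1. Someone who fixed only at 6 hours could see similar groups and wrongly dismiss any role for stage.

This protocol fixes at 2 hours, with the very cell line, nuclease and delivery method for which that timing is known. My sample comes before the G1 rise. That is true whether the rise comes from continued cutting or from G1 cells simply working more slowly, so I do not need to settle its cause. The ordinary comparison is the right one, and these are my steps.

1. I will transfect the experimental and control coverslips together, fix at 2 hours, and stain them as one batch.
2. I will image them with identical settings and score γH2AX and RPA2 in and around the nucleoli, since ribosomal DNA sits there.
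3. I will classify each cell as Cyclin A-positive or Cyclin A-negative, and use the inactive nuclease to set a background for each class.
4. I will count RPA foci per damaged cell in each class, so that cells which took up no mRNA do not dilute either average.
5. I will score the planned CtIP coverslips the same way. Losing CtIP strongly reduces RPA foci after I-PpoI cutting, which ties the signal to resection.
6. I will report the comparison between classes and state that it describes cells 2 hours after transfection.

I will run the protocol as written, with its one fixation.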